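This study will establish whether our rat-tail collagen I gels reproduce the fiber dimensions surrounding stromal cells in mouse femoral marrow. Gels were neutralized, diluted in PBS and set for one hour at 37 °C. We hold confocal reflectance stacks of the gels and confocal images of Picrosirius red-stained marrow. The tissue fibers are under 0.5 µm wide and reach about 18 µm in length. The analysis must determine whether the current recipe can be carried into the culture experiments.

Standard gels are too fine when the target contains long, thick bundles, as perimysium does. Such targets call for 8 kDa polyethylene glycol at 100% fractional volume occupancy and 37 °C, which enlarges fibers more than either larger polymer or gelation at 4 °C. Our marrow fibers, however, are short and under 0.5 µm wide, which is what uncrowded collagen already resembles. We will therefore retain the ordinary recipe. We will apply identical ridge detection to gels and tissue, compare length and width distributions, and flag widths at the optical resolution limit.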